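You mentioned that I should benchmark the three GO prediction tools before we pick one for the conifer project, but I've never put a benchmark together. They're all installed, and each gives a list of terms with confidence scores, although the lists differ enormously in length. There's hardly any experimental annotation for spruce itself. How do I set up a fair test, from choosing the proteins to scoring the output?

Use experimentally annotated plant proteins as stand-ins, mostly from Arabidopsis and rice. Aim for 500 to 1,000, one per family, first annotated after all three tools' training and database dates. If too few qualify, use older ones and remove them from the reference databases, though pretrained models may still have seen them.

Keep only experimental evidence codes, drop "protein binding", and propagate truth and predictions to parent terms using one GO release. Include a best BLAST hit baseline. If animal terms appear, also score all three tools with those mapped to their nearest ancestors experimentally supported in plants outside your test set. Pruning whole branches by taxon constraint can delete real plant terms.

Score each GO branch with CAFA-evaluator, reporting Fmax, Smin and coverage. Sweeping the confidence threshold handles the unequal list lengths. Check proteins below about 60% identity to the references separately, since they better resemble spruce. Bootstrap over proteins, and if the tools tie, take whichever covers more of your spruce proteome.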